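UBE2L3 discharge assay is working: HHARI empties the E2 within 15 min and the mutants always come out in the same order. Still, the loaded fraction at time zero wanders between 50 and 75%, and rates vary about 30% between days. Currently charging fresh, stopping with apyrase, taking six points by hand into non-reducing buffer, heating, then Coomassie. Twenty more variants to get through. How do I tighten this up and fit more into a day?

I'd charge one large batch of UBE2L3 and freeze single-use aliquots. Fresh charging is probably your main variable, and it costs time too.

1. Charge about 50 µM E2 with 0.5 µM E1, 100 µM ubiquitin and 5 mM MgATP for 30 minutes at 30 °C. Purify by cold size exclusion at pH 6.5 to 7 without DTT, snap freeze, and check that a thawed aliquot stays loaded.
2. Aliquot HHARI and any activator too, and hold temperature and pH constant.
3. Start eight reactions together in a PCR block with a multichannel, sampling into prefilled strips. Put most points in the first five minutes, or lower HHARI if that is rushed.
4. Quench in non-reducing SDS buffer at pH 6.8 and skip heating, which can cost you thioester. Run promptly on 26-well Bis-Tris gels.
5. Fit the loaded fraction in each lane to a decay, and report rates relative to same-day wild type. Include a no-E3 control.

For twenty variants, screen at zero and two informative times, then run full triplicate curves on the interesting ones.

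If the conjugate stores badly, make one master charge each morning, stop it and keep it on ice. If more panels are coming, fluorescent ubiquitin with a polarisation readout is worth piloting, though HHARI autoubiquitination can mask the signal change.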